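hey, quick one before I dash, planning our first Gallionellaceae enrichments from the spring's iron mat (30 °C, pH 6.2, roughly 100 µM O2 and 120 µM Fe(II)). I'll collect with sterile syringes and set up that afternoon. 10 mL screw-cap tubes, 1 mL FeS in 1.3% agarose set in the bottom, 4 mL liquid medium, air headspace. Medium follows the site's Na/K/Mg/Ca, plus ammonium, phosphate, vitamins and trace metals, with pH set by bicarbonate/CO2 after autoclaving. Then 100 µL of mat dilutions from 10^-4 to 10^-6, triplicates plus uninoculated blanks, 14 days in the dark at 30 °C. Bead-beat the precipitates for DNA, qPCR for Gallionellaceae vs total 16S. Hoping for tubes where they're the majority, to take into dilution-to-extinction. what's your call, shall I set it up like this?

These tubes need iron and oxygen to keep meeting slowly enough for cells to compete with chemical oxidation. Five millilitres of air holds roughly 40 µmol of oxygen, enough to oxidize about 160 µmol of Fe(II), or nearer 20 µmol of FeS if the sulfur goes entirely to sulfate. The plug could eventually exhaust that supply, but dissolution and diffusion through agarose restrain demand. Will that oxygen reach the place where cells accumulate, though? Trouble is likely when the overlay is liquid and FeS covers the whole floor, as here. Cells sink with their oxides onto a surface that consumes the slowly arriving oxygen, leaving them nearly anoxic and less likely to reach a majority. A gel overlay prevents sinking and suits populations adapted to very little oxygen, but yours lives near 100 µM. Liquid should work better if cells can settle away from the FeS.

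Change the geometry, then. Set 1.5 mL of plain 0.5% agarose medium first, and set 0.5–0.8 mL of FeS agarose on one side with the tube tilted about 45°, leaving an FeS-free shelf. Keep everything else, including the air headspace, and harvest the shelf precipitates.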